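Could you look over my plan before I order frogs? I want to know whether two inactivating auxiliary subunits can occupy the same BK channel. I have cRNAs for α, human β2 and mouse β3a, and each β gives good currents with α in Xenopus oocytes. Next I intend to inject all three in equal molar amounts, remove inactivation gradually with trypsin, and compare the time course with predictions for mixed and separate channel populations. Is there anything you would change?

Inject β3a in excess, at β2:β3a ratios of 1:4, 1:8, 1:12 and 1:24, keeping β2:α near 1:1. Although β3a expresses well alone and inactivates two to three times faster, an equimolar mix looks essentially like β2, leaving little to distinguish your models.

Use the same cRNA stocks and oocyte batch throughout. Convert the injected β2 and β3a amounts, Q2 and Q3, into an effective β2 fraction, p = sQ2/(sQ2 + Q3), where s is β2's competitive advantage. Fit each model to all four digestion curves together with only s free, then compare residuals at every ratio.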